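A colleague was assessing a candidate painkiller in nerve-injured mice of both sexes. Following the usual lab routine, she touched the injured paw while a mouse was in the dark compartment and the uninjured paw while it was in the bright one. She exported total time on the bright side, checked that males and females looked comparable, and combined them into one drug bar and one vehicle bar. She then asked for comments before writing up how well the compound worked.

The comparison of totals cannot support combining the sexes. This test depends on learned avoidance, and similar totals can conceal males that gradually leave the dark alongside females that never do. With balanced groups, that would make an effective compound look roughly half as strong.

She should return to the recordings, calculate percent time in light for each five-minute interval, and subtract each animal's first value from its last. Her first figure should show individual vehicle trajectories, separated by sex, with the mean change, its confidence interval and a count of animals that increased. A sex passes if its controls favor darkness overall yet progressively move out of it.

Only then should she estimate the drug-versus-vehicle difference in change, with an interval, merging sexes only if both pass and look similar. For a sex that fails, the data belong in the report and the verdict is inconclusive.

Failure in females is sparsely documented and unexplained. It would not show that they hurt less or that the compound works only in males, and withdrawal thresholds may still reveal relief.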